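A disease severity scale is supposed to tell you how well a plant is protected. But give a plant a resistance gene that cuts virus and yellowing while leaving leaf curl alone, and the scale still calls it sick. The one stubborn symptom hides the improvement.

An illusion questionnaire can fail similarly. Brush someone's visible hand alongside a rubber one, and they may own both and feel both being touched. Use a wrong-sided fake, and ownership drops while touch barely shifts. Average the answers, and you need many more volunteers. Both scores carry an item that ignores the intervention.

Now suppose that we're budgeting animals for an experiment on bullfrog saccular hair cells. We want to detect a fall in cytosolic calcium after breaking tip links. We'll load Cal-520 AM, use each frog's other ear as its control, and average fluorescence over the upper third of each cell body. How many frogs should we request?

Ask first what goes into that average. If part of it cannot respond, the effect contracts, and at the same scatter, half the effect costs about four times the sample. In chick hair cells loaded with Fluo-4 AM, the upper soma has its own version of leaf curl or lingering touch: puncta that stay bright when transduction stops, even after short loading at room temperature. They are probably dye trapped in organelles. If frog cells do likewise, we could waste animals and still report no effect.

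In chick, you measure the lower half of the cell, and there breaking tip links roughly halves the signal. With another species and dye, we have to check. So request a small pilot, image whole cells, and compare bundle-to-base profiles between treated and control ears. Trapping should show as apical spots that fail to dim. If you find them, box from halfway down to just inside the base, beneath the spots, and calculate numbers from that region's effect and its variation between frogs.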